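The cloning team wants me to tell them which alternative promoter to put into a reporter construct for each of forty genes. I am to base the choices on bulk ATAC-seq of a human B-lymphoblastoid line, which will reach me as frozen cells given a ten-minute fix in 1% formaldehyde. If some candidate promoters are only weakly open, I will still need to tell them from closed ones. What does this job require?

Ordinarily I would tagment at 37 °C and rank the peaks, but with fixed cells that setting throws away promoter signal. Faint promoters would sit closer to background, and the team could end up cloning the wrong fragment.

In lightly fixed human B cells, a 55 °C reaction lifts transcription start site enrichment by a factor of about 1.5. It has the opposite effect on native nuclei, so my habit is sound only for unfixed material. The recovery is partial, which means I still shouldn't treat a missing peak as proof of an inactive promoter.

Coverage will tilt slightly away from enhancers, which I can accept here. Mitochondrial reads will increase, so I'll budget by usable nuclear reads. For quality I'll look at start-site enrichment, mitochondrial fraction and fraction of reads in peaks together, because the last hardly changes with temperature.

I'll tagment about 20,000 nuclei per replicate at 55 °C for 30 minutes, reverse crosslinks with SDS and proteinase K at 65 °C for 15 hours, and choose the forty promoters from those libraries.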